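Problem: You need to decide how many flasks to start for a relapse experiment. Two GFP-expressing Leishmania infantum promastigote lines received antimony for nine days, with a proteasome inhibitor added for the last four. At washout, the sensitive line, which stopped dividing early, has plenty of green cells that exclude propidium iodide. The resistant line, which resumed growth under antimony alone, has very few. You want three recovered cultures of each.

Action: Base flask numbers on a regrowth pilot. Green, dye-excluding cells have intact membranes and retained protein, but arrested cells can keep both and never divide again. A few competent cells can refill a flask, so your better-staining line may recover less often.

1. Treat and wash independent cultures for each line, dose and schedule, including antimony-only controls. Record absolute viable counts.
2. Inspect weekly for motile, multiplying cells. Check that controls regrow and positives survive passage.
3. Estimate p as the fraction regrown by your deadline, with a binomial interval.
4. Choose n so that P[Binomial(n, p) ≥ 3] reaches your required confidence.

If you cannot run a pilot, provisionally assume 20–25% recovery for the arrested line and about 90% for the other. For 90% confidence, p = 0.25 requires 20 flasks and p = 0.9 requires four. These rates rest on thin evidence and vary with the drug, so try lower values too. Keep negative flasks for several extra weeks, and report them as showing no regrowth by a stated day.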